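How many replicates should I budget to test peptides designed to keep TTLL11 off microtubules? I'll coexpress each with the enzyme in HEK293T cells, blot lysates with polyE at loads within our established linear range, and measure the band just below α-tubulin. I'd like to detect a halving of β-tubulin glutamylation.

Saturation would be most people's first concern, but you have established your linear range. What affects your budget is that you identify a band by its neighbour. Molecules of similar mobility are easily taken for one another, much as two large plasmids of similar length can pass for one on a gel.

Just below α, polyE detects an unidentified TTLL11 substrate, with β lower still. That middle band persists when mutations weaken microtubule binding, so I suspect it would also survive your peptides. A working peptide could then look useless, however many replicates you ran.

Start with a pilot of, say, three independent transfections on a tubulin-resolving gel. Locate α and β with their own antibodies on the same membrane, and keep the middle band outside the β box. Include empty vector and the binding mutant I594W, which should lose β signal but retain the middle band. Then calculate your replicate number from the scatter in β polyE divided by total tubulin.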